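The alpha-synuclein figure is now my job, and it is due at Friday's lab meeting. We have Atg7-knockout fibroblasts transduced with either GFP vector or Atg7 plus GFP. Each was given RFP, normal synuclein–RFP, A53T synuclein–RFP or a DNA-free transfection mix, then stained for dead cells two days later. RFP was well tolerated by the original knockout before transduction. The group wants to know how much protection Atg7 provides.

That reassurance about RFP comes from different cells. With a GFP vector aboard, an autophagy-deficient line might no longer tolerate it, or normal synuclein. Using either as my baseline could cancel out the protection I want to measure. The evidence for this vector effect is slim, so I need to look in our derivatives.

I will divide all three constructs' live fractions by the same line's DNA-free value. If the controls dip only without Atg7, that itself suggests protection from expression stress, and Friday's figure will show all three against the DNA-free wells.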